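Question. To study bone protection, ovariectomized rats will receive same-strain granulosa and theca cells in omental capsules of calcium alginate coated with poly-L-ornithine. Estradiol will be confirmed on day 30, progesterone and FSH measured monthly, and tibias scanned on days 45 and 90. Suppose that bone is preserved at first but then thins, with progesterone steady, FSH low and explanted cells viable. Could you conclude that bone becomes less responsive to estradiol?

Model answer. The inference treats a dose verified once as constant thereafter, relying on other signs that its source is working. When living cells deliver that dose from a scaffold, the scaffold may change with time, and one secretion can weaken while the others persist. Reduced delivery then looks like reduced response.

The unverified dose here is estradiol after day 30. From these capsules it can decline from about day 40-60, even with steady progesterone, intact walls, viable cells and little fibrosis. Gonadotropins can remain suppressed too, with inhibin possibly helping to hold down FSH. Late exposure may thus be overestimated, and the skeleton called resistant when it simply received less hormone. The conclusion does not follow.

Because the decline occurs in some laboratories' preparations and not in others, for unknown reasons, it must be tested by assaying estradiol weekly through day 90. If estradiol alone falls, suspect the gel, possibly through calcification, ahead of luteinization, which should raise progesterone. Examine explants with von Kossa stain, and compare otherwise identical strontium-gelled capsules, a promising but little-tested remedy. Strontium can itself affect bone, so each crosslinker needs its own empty-capsule group, in addition to ovary-intact controls. Consider reduced responsiveness only if bone thins while measured estradiol holds.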